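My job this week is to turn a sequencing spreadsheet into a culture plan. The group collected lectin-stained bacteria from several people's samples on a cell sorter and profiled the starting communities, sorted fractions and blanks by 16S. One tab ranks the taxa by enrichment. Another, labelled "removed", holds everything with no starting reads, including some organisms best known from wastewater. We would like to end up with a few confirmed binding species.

I should read the removed tab before choosing anything. Zero starting reads only tells me that an organism was below detection there. If it keeps appearing among lectin-positive cells, the lectin may be selecting it. A wastewater association makes me wonder where it came from, but leaves open what its surface binds.

I will pull out variants that recur in positive fractions, preferably from everyone. They cannot join the ranking, because I would have to invent their starting abundance. Those with comparable levels in blanks, or in negative fractions of matched cell number, become low priority. Without clean blanks I would trust this set much less.

The rest go into pure culture beside the best ranked taxa, with every matching species tested where a variant is ambiguous. Each gets flow cytometry at the original lectin concentration, a titration, and unstained and detection-antibody controls. Staining counts only if competing sugar reduces it, and 10 mM EGTA must do so too for a calcium-dependent lectin.

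I cannot predict how many will pass. Before calling any recovered organism a resident, I would want targeted qPCR on the original samples.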